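Dear student,

A borrowed rate makes an unfamiliar system look like the one you borrowed it from. Apply other species' replication speeds to a slow-growing bacterium, and you predict few half-copied chromosomes. Yet its replication is probably slow too, so a single insert near the starting point can read as a duplication against a distant reference gene. The estimate described the other species all along.

Now to your project.

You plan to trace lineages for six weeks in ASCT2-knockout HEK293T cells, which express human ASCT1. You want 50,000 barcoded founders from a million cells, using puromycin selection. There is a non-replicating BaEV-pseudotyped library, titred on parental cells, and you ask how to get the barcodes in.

That titre is your borrowed speed. It describes entry mainly through ASCT2, so it will overcount your founders, and you could mistake a few surviving lineages for fierce competition. The bacterial reading can be fixed with a better reference, whereas your missing founders would really be missing.

Human ASCT1 is a listed BaEV receptor and fuses cells well, but alone it cuts the effective titre a thousandfold or more. Even MOI 3 would give you only about 500–3,000 founders, so a little extra vector won't help. Repackage the library with VSV-G, titrate it on your own clone, and choose a dose that transduces about 10%. That gives some 100,000 founders, mostly with one barcode each.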